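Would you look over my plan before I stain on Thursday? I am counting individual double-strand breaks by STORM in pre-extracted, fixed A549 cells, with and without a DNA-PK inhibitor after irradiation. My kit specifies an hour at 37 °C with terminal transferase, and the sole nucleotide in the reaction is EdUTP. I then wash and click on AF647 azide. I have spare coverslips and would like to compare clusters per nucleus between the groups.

A hasty verdict would dismiss your one-hour counts as too low and prescribe an overnight reaction for a problem you do not have. That problem arises when the transferase must add a bulky dye-dUTP alongside excess natural dNTPs. The natural ones apparently go on much faster, leaving some tails without dye. In that case, one starts with 50 µM dye-dUTP against 10 µM dNTPs for about 12 hours at 37 °C.

Your enzyme sees only EdUTP. It is a small analogue with no unlabelled competitor, and the fluorophore arrives after tailing has finished.

Go ahead on Thursday with the kit's concentrations and its one-hour incubation, then wash, click and image both groups with identical settings. Use the spare coverslips for unirradiated cells and a no-enzyme control that still receives the click reagents. Subtract that background from your counts. As in any such assay, other free 3′ ends can contribute, so check that irradiation increases chance-corrected overlap with Ku or MRE11. Present the outcome as a comparison of detected breaks, without claiming that every end was found.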